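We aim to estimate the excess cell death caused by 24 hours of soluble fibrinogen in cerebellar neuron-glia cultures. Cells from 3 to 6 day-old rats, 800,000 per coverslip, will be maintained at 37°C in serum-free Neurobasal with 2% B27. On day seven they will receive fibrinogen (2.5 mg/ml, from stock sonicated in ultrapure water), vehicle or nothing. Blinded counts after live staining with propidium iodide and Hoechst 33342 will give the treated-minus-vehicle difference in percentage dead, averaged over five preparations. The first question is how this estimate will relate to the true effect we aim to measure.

The treated-minus-vehicle difference should be a fair estimate of the excess death caused by soluble fibrinogen at this dose over 24 hours. It will scatter around the true value because preparations vary, but there is no good reason to expect a substantial bias in either direction.

The vehicle group shares the added water, handling and background death, so subtraction removes their contribution. The untreated group shows whether the vehicle itself does harm, and blinding keeps expectations out of the counts. Taking the difference within each preparation also removes much of the variation in baseline health.

One consideration is whether the fibrinogen stays soluble, since thrombin would convert it to fibrin and change what the cells encounter. For that to matter, the cultures would have to generate enough active thrombin to convert an appreciable amount within a day. Neural cells can express a little prothrombin, but it must still be activated, and efficient activation requires factors Xa and Va. Serum-free Neurobasal with B27 supplies neither these factors nor prothrombin, and blood carried over from dissection will have been largely washed away or lost its activity by day seven. Astrocytes also secrete protease nexin-1, a potent thrombin inhibitor. Any conversion should therefore be slight beside the 2.5 mg/ml of soluble protein, and extensive conversion at this concentration would be evident as strands or gel during imaging. Fibrin formation is unlikely to account for a meaningful share of the death.

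We will report the mean of the five paired differences in percentage points, with a 95% confidence interval of the mean plus or minus 2.78 standard errors, treating each preparation as one replicate. That figure will be read as the effect of soluble fibrinogen on death in the mixed culture.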